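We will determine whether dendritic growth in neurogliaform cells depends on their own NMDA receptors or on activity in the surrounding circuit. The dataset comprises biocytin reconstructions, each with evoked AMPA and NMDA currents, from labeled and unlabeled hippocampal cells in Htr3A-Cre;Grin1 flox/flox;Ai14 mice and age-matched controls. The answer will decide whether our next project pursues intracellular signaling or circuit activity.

The usual first analysis would compare dendritic length between all labeled mutant cells and controls. That could halve a cell-autonomous effect and would not distinguish it from a circuit effect. Unlike Nkx2.1-Cre, which gives nearly uniform loss of function with this allele, our driver should leave about half the labeled cells with NMDA/AMPA above 1 and only a quarter null, in neonates and juveniles alike.

Because those expectations are weakly established, we will first plot our own ratio distribution. The minimum among controls of matching age and lineage will be fixed as the boundary before morphology is examined. Each labeled mutant cell will be classed as affected or escaping, and absolute NMDA amplitudes will be checked in case enlarged AMPA currents explain a low ratio.

We will plot length against ratio, then compare affected, escaping and unlabeled cells with wild type, accounting for animal. A change confined to affected cells will favor the signaling project. A shift shared by both within-slice control groups will favor the circuit project. If affected cells are too few, we will record about two more cells for each one needed before deciding.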